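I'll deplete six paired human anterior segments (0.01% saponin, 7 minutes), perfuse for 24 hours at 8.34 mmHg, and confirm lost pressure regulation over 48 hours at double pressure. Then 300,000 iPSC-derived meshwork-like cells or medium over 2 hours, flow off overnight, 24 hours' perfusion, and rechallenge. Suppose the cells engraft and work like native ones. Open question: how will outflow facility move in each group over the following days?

I first ask what this perfusion method relies on. It was developed for human donor anterior segments, and it needs living meshwork, an intact outflow pathway and a reasonably stable baseline. Bovine or porcine eyes can show washout, a rise in facility from perfusion alone that could mimic rescue. Human tissue shows very little, so I have the right material, and the medium-only partner would reveal any drift.

Does saponin leave enough structure? A brief, dilute exposure should kill a fraction of the cells while sparing the beams and matrix. The failed first challenge confirms the functional deficit, and adult meshwork is unlikely to repopulate itself enough within days to erase it.

I also wonder whether 300,000 cells could clog the pathway. They might lower starting facility somewhat, but hiding the response would take a substantial, persistent obstruction, which is unlikely if they engraft and behave like native cells. The 24 hours of perfusion gives me a fresh baseline for each segment.

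On rechallenge at about 16.7 mmHg, I expect flow to roughly double immediately in both groups, which by itself means no change in facility. In the transplanted segments, facility should then climb gradually as the cells sense stretch and remodel the matrix, becoming apparent after roughly one to two days and continuing over the next few, probably by tens of percent. Medium-only segments should stay about flat or drift slightly down. Because pressure is held fixed, restored regulation will appear as steadily rising flow in the transplanted group.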